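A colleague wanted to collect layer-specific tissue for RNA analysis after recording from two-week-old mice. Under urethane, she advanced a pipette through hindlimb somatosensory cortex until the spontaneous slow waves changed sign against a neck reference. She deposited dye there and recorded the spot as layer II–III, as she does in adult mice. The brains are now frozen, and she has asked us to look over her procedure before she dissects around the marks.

Her marks need anatomical verification before dissection. Reversal depth follows the dominant synaptic currents, which change with age. In P14–16 rats, layers are already about adult thickness, yet immature middle-layer currents leave the reversal around 750–900 µm, in layers IV–V, compared with about 400 µm in adults. Her samples could likewise come from deeper layers than intended.

Those rat depths cannot be assumed for mice. She should counterstain adjacent sections, identify each mark's layer and dissect by anatomy. Polarity can guide later sampling once calibrated in mice of this age.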